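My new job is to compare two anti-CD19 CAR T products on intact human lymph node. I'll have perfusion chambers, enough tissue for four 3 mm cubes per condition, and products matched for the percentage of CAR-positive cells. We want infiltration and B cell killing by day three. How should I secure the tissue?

Unequal transduction would be the standard objection, but the products are already matched. What catches my attention is that I'm putting a collection of naturally wandering cells into a current. With little to grip them, such cells tend to disperse. That is probably why tonsil leaks lymphocytes in the conventional collagen sandwich, where it also survives less well, and I'd expect the same of nodes. I'd be ranking two products against targets that were disappearing anyway, and might miss a real difference.

So I'll embed each set of cubes in 300 µL of 0.5% agarose at 40 °C, with no sponges, and perfuse once it sets. I wouldn't have guessed from the pore size, but CAR T cells still reach embedded tissue, sparsely, and deplete its B cells.

At 24 hours I'll add CFSE-labeled cells to the medium, one per B cell, including an untransduced control. After another 48 hours, two cubes will go for sections and two for live B cell counts, because better entry needn't mean better killing.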